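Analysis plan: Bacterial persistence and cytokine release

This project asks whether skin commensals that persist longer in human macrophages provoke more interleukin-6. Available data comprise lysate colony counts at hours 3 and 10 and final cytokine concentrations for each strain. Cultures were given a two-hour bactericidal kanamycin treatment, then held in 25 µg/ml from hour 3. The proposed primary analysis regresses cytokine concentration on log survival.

The seven-hour hold in kanamycin compromises the predictor. Macrophages internalise the drug, so even this low concentration may make sensitive strains appear short-lived and distort the regression.

We will therefore remeasure survival and interleukin-6, following the two-hour kill with three washes and antibiotic-free incubation. Supernatants will be plated after washing, midway, and at harvest. Runs with substantial extracellular counts relative to lysates will be repeated with improved killing and washing. The regression will use log(final count / baseline count) from drug-free wells only, since no established correction exists for the original data.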